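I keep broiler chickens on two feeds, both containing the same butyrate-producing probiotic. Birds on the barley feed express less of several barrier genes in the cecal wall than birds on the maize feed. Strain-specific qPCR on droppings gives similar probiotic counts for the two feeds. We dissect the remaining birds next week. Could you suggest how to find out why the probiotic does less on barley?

Ordinarily one would accept matching droppings as matching colonization and investigate metabolism, but shedding can conceal a smaller cecal population. Next week, take cecal contents, droppings and tissue from each bird. Run your qPCR on weighed samples, and plot gene expression against each count separately. Then fit expression against cecal copies, feed and sex. A common line points toward burden, whereas a gap at equal burden suggests another mechanism. Butyrate levels cannot replace the count. I am extrapolating from limited work on mouse protists, so use those paired plots to check it in your birds.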